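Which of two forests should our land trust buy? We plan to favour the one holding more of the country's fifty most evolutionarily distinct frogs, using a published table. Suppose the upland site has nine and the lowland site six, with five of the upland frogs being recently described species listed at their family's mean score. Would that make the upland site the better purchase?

That lead would rest on five imputed scores, so it could vanish. Family means run roughly 40% high for randomly missing species, though results vary among labs and your frogs need their own check.

Mark imputed entries throughout the national table, including those outside the fifty. Rescore all species on complete dated trees from the best-sampled phylogeny, adding branch length divided by descendant species count from root to tip. Compare changes in marked and unmarked entries, rebuild the fifty from median scores, and recount both forests before making an offer.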